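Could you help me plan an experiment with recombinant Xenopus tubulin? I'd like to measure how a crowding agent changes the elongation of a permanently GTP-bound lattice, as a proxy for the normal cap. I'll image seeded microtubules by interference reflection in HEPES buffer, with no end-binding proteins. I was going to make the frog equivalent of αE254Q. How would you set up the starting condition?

Make αE254N as well. Human α1B/βIII carrying Q alone grows and nucleates faster than wild type, so your baseline could be inflated. A 1:4 blend of Q and N corrects this in the human protein.

Start with 2 µM Q and 8 µM N beside 10 µM frog wild type, in your HEPES buffer without EB3. Examine decoration in another sample containing 40 nM fluorescent EB3. First try reducing Q if growth is fast or curved, or increasing it if growth lags or binding is segmented. Once growth matches and binding is uniform, begin the crowding series.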